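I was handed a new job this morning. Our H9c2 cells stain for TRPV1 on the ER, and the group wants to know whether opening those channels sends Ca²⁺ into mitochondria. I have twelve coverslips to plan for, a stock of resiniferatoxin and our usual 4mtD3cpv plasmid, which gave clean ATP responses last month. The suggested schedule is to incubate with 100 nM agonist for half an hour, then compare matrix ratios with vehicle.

How big a signal am I looking for? SERCA will recapture much of a slow leak, so the matrix may barely climb above 0.1 µM. With its Kd near 0.6 µM, 4mtD3cpv could miss that entirely. Last month's ATP traces only show that it sees large releases. I'll give up the ratio and transfect mito-R-GECO1, Kd about 0.14 µM, two days ahead.

The schedule needs changing too. I can't assume nanomolar potency at the ER, so I'll titrate up to 10 µM against an ER sensor. By half an hour, the early rise can have become a fall, so I must add the drug while recording.

I'll take a frame every 5 seconds in Ca²⁺-free buffer with 1 mM EGTA, covering baseline, several minutes of agonist and finally 1 µM ionomycin. For each cell, I'll subtract background and calculate (F − F₀)/F₀ relative to baseline, then compare with time-matched vehicle and count responders.

The evidence behind this sensor choice is narrow, so I'll run both probes once. I also need a parallel pH recording, since an alkaline matrix brightens R-GECO1.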